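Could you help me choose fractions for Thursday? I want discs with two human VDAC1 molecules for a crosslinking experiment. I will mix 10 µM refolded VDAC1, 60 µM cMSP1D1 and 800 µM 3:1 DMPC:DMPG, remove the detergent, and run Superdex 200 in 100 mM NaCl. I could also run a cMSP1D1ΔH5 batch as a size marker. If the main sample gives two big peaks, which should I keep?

Use the later one. With your mixture, two-copy discs elute behind one-copy discs, so picking the apparently larger species would give you singles. Skip the marker run: cMSP1D1ΔH5 discs mostly contain one VDAC1 but appear at about the same volume as your doubles, which invites the wrong label. On Thursday, collect small fractions, leave out the valley, and save the two peaks separately. Confirm the barrel count in an aliquot of each by cryo-EM, aiming for around 7 Å, and commit the later pool to crosslinking.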